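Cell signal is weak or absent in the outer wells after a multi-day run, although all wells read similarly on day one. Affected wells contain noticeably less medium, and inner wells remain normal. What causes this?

Evaporation is almost certainly the cause. Outer wells lose water fastest, concentrating salts until the cells stop growing or die. The matching day one readings argue against uneven seeding.

Work through these fixes in order:

1. Restore humidity. Fill the incubator's water pan, check the door seal, and keep the plate away from the fan and door.
2. Fill the perimeter wells with sterile water or PBS, about 200 µL each in a 96-well plate, and use the inner 60 for samples.
3. Use 200 µL of medium per well and replace half every 48 hours. Replace losses in this way because simply topping up with medium leaves the extra salt behind.
4. If you need every well, use a plate with a fillable moat or a low-evaporation lid. Inside an unhumidified reader, try a gas-permeable seal designed to limit water loss.

Look at the affected wells under a microscope. Sparse or shrunken cells indicate real damage, whereas healthy cells suggest that the low liquid level is disturbing the measurement. Restoring the volume and rereading will test that.

Before repeating, run a medium-only plate for the same duration and compare edge and centre volumes, aiming for under about 5% loss. If the edges still dry, use a vented, humidified box. Exclude the affected wells from this run, since any drugs were concentrated too.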